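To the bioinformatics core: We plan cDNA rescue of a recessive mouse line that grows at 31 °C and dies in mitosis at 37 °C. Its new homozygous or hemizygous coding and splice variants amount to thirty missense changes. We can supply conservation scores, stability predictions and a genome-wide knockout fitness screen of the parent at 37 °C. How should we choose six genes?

The customary ranking favours essential genes, and any such requirement is hazardous if one kind of true answer cannot meet it. For a line that fails only at 39 °C, the causal gene may be needed solely at that temperature. Even its complete loss could then look harmless in a 37 °C screen, and we would wrongly demote it.

That error depends on a gap between the temperature at which essentiality is scored and the one at which the mutant fails. Yours are the same, in the same background. Whether warmth inactivates the protein or creates the need for it, cells lacking it should do badly in your screen. Your list also has no truncations to lose.

We will therefore rank as usual, favouring conserved, damaging changes in genes your screen calls essential, with mitotic genes first. Clone the top six, and look for growth at 37 °C with wild-type but not mutant cDNA.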